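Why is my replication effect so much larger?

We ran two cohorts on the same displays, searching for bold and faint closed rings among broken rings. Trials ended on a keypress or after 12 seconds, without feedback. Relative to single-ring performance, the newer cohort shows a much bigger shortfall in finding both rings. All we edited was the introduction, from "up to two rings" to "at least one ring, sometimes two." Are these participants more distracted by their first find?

Your edit could explain it. "At least one" makes people reluctant to quit before finding a ring, but leaves them free to quit afterwards. That improves the single-ring baseline and widens the shortfall even when two-ring performance is unchanged.

Plot those accuracies separately by cohort. If mainly the baseline moved, and lone-ring misses now pile up at 12 seconds, you have no good evidence of greater distraction. Separate cohorts can't prove the cause, though. For the next run, explicitly say that there may be zero closed rings, and let people finish without selecting anything.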